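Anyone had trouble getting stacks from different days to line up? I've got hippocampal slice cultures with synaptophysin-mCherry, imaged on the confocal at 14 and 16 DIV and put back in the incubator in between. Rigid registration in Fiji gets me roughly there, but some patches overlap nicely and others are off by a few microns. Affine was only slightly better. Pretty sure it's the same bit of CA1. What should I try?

Your slice has probably changed shape. Cultures flatten and spread unevenly over two days, which neither rigid nor affine registration can fix. I'd use BigWarp in Fiji:

1. Check both stacks' voxel sizes, then open 16 DIV as the moving image and 14 DIV as the target.
2. Place 15 to 30 landmark pairs across the field and through the depth. Use cell bodies, axon branch points or distinctive bends, avoiding the puncta you'll score, since aligning those can hide real movement.
3. Apply the thin plate spline transform in 3D.
4. Check several features you didn't use as landmarks. Aim for errors below about 1 µm, and well below the spacing between puncta.

If you've been registering projections, try a 3D rigid fit first, because a slight tilt can also produce patchy overlap.

To distinguish distortion from biology, look inside a bad patch. Neighboring puncta shifting together suggest tissue movement, whereas individual puncta shifting along an aligned axon suggest transport or turnover. If a patch won't align, register small crops separately or match puncta by their position along each axon. Before scoring gains and losses, check with a short time-lapse that puncta stay put in your slices, since one that moves counts as both.

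Measure size and brightness on the original stacks, since warping alters both. Next time, a sparse GFP fill would give you independent landmarks.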